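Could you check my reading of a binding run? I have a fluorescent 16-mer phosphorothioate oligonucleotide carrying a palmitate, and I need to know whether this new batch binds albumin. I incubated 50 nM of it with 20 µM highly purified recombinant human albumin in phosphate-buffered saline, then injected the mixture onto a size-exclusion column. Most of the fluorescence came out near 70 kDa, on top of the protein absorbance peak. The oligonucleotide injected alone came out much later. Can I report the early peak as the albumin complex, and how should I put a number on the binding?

Yes, you can report it as the albumin complex.

A peak at this position is ambiguous when the sample is plasma. The phosphorothioate backbone binds other proteins, and some, such as histidine-rich glycoprotein, are close to albumin in size and bind tightly enough to matter despite being scarce. In plasma, you would have to rank the carriers by concentration divided by Kd and identify them by depletion and add-back. Your tube contains one purified recombinant protein in buffer, so those competitors are absent. The late elution of the oligonucleotide alone also shows that it does not form a species of this size by itself. The usual analysis is all you need.

1. Subtract the baseline, integrate the early and late fluorescence peaks, and report the early area as a fraction of the total. Compare the total with what you injected to check recovery.

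2. Describe this as the fraction recovered in the complex. Some oligonucleotide can dissociate during the run, so the column may understate binding in the tube.

3. Measure affinity in solution by fluorescence polarization. Hold the probe at 2 nM and titrate albumin from about 1 nM to 100 µM in the same buffer. Include probe-only wells and protein-only blanks, and let the readings stabilize.

4. Convert the readings to anisotropy and then to fraction bound, using the free and saturated plateaus and correcting for any change in brightness. Fit fraction bound = C/(Kd + C), where C is the albumin concentration. This form holds when the probe concentration is well below Kd, and you can expect a Kd of roughly a few hundred nanomolar.

5. Repeat with independent dilutions, and report the apparent Kd with its uncertainty, the buffer and the temperature.

State the result as binding of this batch to purified human albumin.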